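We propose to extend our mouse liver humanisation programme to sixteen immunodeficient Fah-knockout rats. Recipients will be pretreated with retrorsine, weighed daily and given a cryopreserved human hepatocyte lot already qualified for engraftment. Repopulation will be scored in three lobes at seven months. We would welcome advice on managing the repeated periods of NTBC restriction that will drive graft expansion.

Reviewers commonly question frozen cells, but your lot's qualification answers that. My concern is the transfer of a procedure between hosts, since settings optimised in one system tend to credit the next with the same capacities. Gene delivery doses for BaEV-coated vectors, for example, are set on cells with an efficient receptor and badly overpredict delivery to human cells without it.

Your programme's natural default, rescue upon weight loss, probably credits rats with a mouse's endurance. They succumb to withdrawal several times faster, so most could die before scoring.

Please specify calendar-based rescue, even at reduced NTBC, because weight and liver injury do not reliably move together in these rats. Start seven days before transplantation, alternating 7 days at 0.2 mg/L with 4 at 5 mg/L. Pilot this in your colony, as nine-day phases are lethal to about half, and retain clinical grounds for earlier rescue.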